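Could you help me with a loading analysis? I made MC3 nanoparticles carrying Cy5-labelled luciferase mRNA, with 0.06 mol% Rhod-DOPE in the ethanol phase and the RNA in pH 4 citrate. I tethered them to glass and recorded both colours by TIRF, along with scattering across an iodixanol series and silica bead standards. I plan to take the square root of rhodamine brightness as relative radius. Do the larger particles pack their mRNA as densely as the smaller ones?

That calculation would probably make your large particles look falsely dilute. Premixed Rhod-DOPE tends to scale with volume, so its square root turns a twofold radius difference into nearly threefold. The likely reason is that MC3 is cationic at pH 4 and draws the anionic dye inside along with the RNA.

1. Get radii from your bead-normalized scattering, fitting radius and refractive index with a Rayleigh–Gans–Debye model that includes the decaying illumination. Discard poor fits and sizes where scattering stops rising.
2. Divide fluorescence by the particle average of exp(−z/d), where z is height and d is the intensity decay length.
3. Set empty particles aside, then fit log intensity against log radius for each colour. A slope near 2 means area, and one near 3 means volume.

A Cy5 slope near 3 indicates roughly constant packing density. If rhodamine matches it, Cy5/rhodamine will barely change with size, and relative radius follows the cube root of brightness.

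The dye's interior location is inferred from scaling in few formulations. Check your analysis with a labelled PEG-lipid batch, which should give a slope near 2.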